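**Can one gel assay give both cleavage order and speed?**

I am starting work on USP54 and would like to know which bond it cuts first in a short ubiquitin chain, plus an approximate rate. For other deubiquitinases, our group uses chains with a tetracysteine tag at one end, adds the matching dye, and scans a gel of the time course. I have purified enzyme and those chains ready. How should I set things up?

One assay can give both, but you will need different chains. The usual dye for that tag is FlAsH, which impairs USP54. You would measure too low a rate, and titrating in enzyme until the gel looked good would leave you unaware of it. FlAsH binds thiols, and USP54 has a catalytic cysteine and three zinc sites, although that explanation is unproven. Desalting may not help, since it is unclear whether bound or free dye is responsible.

Build K63 triubiquitin whose proximal unit ends in a short, single-cysteine tail instead of the last glycine. Attach TAMRA–maleimide, quench, and purify away excess dye.

Pick your enzyme concentration with unlabeled chains, starting near 300 nM for 3 µM substrate. Then confirm on a Coomassie gel that the TAMRA version keeps pace under the same conditions.

Now sample over an hour. Fluorescent monomer at early times means cleavage next to the proximal unit, whereas fluorescent dimer means distal cleavage. Fitting the surviving trimer fraction to exp(−k_obs·t) gives your apparent rate.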